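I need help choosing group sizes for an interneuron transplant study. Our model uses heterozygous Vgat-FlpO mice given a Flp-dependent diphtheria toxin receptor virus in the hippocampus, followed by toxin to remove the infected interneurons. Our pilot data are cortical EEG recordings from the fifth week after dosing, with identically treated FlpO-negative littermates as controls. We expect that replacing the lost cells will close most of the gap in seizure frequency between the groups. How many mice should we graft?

Your pilot cannot supply that number, because the gap may include seizures unrelated to cell loss. Injected, implanted Vgat-FlpO heterozygotes can seize without ablation, possibly half or more of them, at rates resembling those seen weeks after ablation. Using the whole gap could leave you badly underpowered. The evidence is limited and the cause unsettled, so first measure the background in your colony.

1. Randomize carrier littermates to receptor virus plus toxin, receptor virus plus saline, or reporter virus plus toxin, with identical surgery. This comparison matters most. Report noncarriers separately.

2. After two weeks of recovery, record at least a week of continuous video-EEG before dosing. At r seizures daily, the chance of seeing none in T days is exp(−rT). A mouse averaging one seizure a week has a 37% chance of a blank week, and more with clustering, so extend the baseline if events are rare.

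3. Record through dosing and for at least four weeks, continuing into the period when you would assess grafts. Analyze each week separately, since severe early clusters may give way to a lull and only a modest later excess.

4. For each week, calculate D, the mean change from baseline in ablated carriers minus that in control carriers. Use seizure frequency, because the proportion seizing may already be high.

5. Check that control rates stay stable and whether baseline frequency predicts the response.

Now size the graft study using D from your assessment period. If grafts should reverse a fraction f of it, a first approximation for 80% power at a two-sided 5% level is 16s²/(fD)² mice per group, where s is the standard deviation of individual changes. Halving D quadruples the requirement.

If carriers seize at baseline, describe the model at most as epilepsy worsened by ablation. Early prolonged seizures may also contribute to later ones, so replacing cells might not reverse all of D.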